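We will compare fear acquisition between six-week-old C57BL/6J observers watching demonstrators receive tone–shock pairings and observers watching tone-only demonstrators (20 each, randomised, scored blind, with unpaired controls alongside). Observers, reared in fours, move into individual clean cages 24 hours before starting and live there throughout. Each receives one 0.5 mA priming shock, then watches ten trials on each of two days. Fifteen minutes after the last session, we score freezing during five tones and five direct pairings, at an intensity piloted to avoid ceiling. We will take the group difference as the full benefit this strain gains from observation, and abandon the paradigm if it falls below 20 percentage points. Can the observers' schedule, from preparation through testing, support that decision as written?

If this strain gains little from observation, your groups will freeze similarly. The difficulty is whether you could get that same result from mice that learn well under other conditions.

A ceiling could compress the difference, but you have piloted the intensity. Both groups receive the priming shock, and your unpaired controls address general sensitisation from watching distress. Randomisation and blind scoring also make a positive result credible.

The housing is harder to dismiss. You take adolescent mice from groups of four, put them alone in unfamiliar cages, and test them after two to three days of isolation. What you are measuring depends on their attention and response to another mouse, which isolation can alter, along with anxiety and fear memory. Treating both groups alike does not cancel this, because only one has a distressed demonstrator to learn from. Brief separation might heighten social interest, but continued isolation might blunt learning or raise control freezing. Nothing in your design shows which happens, so a true benefit of 25 points could plausibly appear as 15.

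The 15-minute interval adds a related uncertainty. The first day's learning has had time to consolidate, but the second day's has not, and the observers may still be aroused. Your test measures the immediate benefit, which need not be the largest or the lasting one.

The schedule could therefore demonstrate observational learning, but a shortfall would not establish the strain's full benefit or justify abandoning the paradigm. I would keep observers with their familiar cagemates throughout, separating them only for sessions. Assign whole cages to treatments so that fear cannot spread between groups, and allow for cage in the sample size and analysis. If the difference still falls below 20 points, test a fresh, socially housed cohort at 24 hours before giving up.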